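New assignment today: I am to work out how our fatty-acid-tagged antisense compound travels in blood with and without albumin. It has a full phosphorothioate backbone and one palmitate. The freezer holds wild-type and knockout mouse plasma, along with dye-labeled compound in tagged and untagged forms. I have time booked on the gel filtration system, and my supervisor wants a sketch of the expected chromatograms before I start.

It would be easy to draw an albumin peak for the wild type and slide it over to HDL and LDL for the knockout. But that treats the molecule as just a fatty acid. Its backbone binds proteins too, and histidine-rich glycoprotein (HRG) holds such oligonucleotides tightly, lipid or no lipid. HRG would appear almost where albumin does. My sketch could therefore exaggerate the carrier's size severalfold.

So I first need affinities for a wide enough panel: HRG, transferrin, albumin and both lipoproteins. Polarization with 2 nM probe will do, using both forms of the compound.

Then I need abundance, because the competition is decided by w = C/Kd, with C counted as molar binding sites. Each carrier takes w/(1 + Σw). Suppose the weights were 2,000 for albumin, 300 for HRG and 60 for all lipoproteins. Albumin would hold about 85%. Without it, HRG would hold about 83%, and the chromatogram would look much the same.

For the real calculation, I'll strike out albumin, measure how far the remaining proteins have risen in the knockout, perhaps twofold, and pool the shares by elution window. For now, I'm drawing both main peaks at 60–80 kDa and labeling them by size only.

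Purified components can mislead, so whole plasma has to settle it. I'll inject probe alone and untagged controls, and run a dilution series of each plasma to compare total binding strength. I should remember that fast-dissociating complexes may not survive the column.

How sure am I about HRG? It is only a plausible candidate, and little has been established across conjugates. I'll need selective removal followed by add-back to assign either peak. I'll also try a therapeutic concentration, which might exceed its capacity.

Should activity survive the knockout, albumin could still matter in normal animals. I would then examine caveolin-1 transport, and FcRn, whose role is less certain.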